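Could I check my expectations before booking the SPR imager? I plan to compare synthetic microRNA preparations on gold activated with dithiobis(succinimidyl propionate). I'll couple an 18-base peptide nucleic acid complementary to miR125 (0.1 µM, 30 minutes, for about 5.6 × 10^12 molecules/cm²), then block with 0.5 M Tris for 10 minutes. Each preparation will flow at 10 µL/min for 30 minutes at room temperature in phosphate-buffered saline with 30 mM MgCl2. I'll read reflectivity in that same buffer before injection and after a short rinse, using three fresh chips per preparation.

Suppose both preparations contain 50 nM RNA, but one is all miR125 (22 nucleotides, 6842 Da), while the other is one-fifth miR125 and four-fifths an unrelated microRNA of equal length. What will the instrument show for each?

Both should show a reflectivity increase that survives the rinse, with pure miR125 rising faster and ending higher. The mixture should behave like 10 nM miR125, with about one-fifth the initial slope.

The imager senses mass held at the surface, and your probe should retain only its complement. Full occupancy would be roughly 64 ng/cm², though you'll probably reach only part of that. The endpoints may differ by less than fivefold, because the 50 nM sample starts running out of free probes sooner.

Could the 30 mM magnesium give a false signal? It's present for both readings, so its bulk contribution and any adsorption to the chip are already in the baseline. Ions accompanying captured RNA add a little signal, but in proportion to real binding. To make the preparations look alike, magnesium would have to hold lots of unrelated RNA through the rinse, and neutral PNA on a Tris-blocked surface offers little charge for it to bridge. I'd book the instrument and run it as planned.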